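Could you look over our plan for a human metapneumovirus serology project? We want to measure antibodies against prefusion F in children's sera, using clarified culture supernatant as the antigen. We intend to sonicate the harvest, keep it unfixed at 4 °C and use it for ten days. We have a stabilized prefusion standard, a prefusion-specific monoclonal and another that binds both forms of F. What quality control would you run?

Most people would confirm that total F stays steady. That can mislead, because in some crude pneumovirus stocks the prefusion epitope disappears within days of refrigeration while total F hides the change. Whether your virus does this needs measuring before you spend sera.

1. Set up a sandwich ELISA with a capture antibody that blocks neither monoclonal.
2. Titrate the antigen beside your standard with each detector. Pick an absorbance in the linear range, and multiply the standard concentration at that absorbance by the sample's dilution factor there.
3. Divide the prefusion result by the total result. Do this at harvest and after one, three and ten refrigerated days.

If the ratio starts low, change the harvest, first by omitting sonication. If it holds, keep your storage plan. If both signals drop, look into antigen loss or capture.

If the ratio falls, use harvest-day antigen, or try fixing fresh material at 25 °C for 24 hours with a formaldehyde series centered on 0.05%. Confirm inactivation separately, and choose the concentration that best maintains both the ratio and total F.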